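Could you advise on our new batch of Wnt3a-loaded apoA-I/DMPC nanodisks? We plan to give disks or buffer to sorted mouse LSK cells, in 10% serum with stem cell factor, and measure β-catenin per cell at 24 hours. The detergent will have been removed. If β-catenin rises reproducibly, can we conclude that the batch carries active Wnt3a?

Residual detergent would be most people's concern, but you are removing it. I would look instead at the buffer control, which omits both the signal and its delivery system. Delivery can mimic a specific effect, as when the driver that switches on genes in fly muscle alters synaptic responses by itself, through an unknown mechanism.

For that to fool you, the carrier must move your particular readout. Empty disks can raise total and absolute LSK counts over six days, whatever HDL's suppressive effects in animals might suggest, so growth would be ambiguous. But they leave β-catenin unchanged at 24 hours, which is exactly what you're measuring. Run disks against buffer as planned, and read a reproducible rise as evidence of active Wnt3a.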